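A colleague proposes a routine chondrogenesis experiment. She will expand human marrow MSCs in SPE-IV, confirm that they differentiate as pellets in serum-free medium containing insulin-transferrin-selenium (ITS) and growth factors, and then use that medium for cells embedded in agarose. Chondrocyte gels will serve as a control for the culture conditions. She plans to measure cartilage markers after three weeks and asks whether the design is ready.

The design needs one change before she casts any gels. Her medium is sufficient for differentiating the pellets, but SPE-IV-expanded marrow MSCs do not stay alive in it once dispersed in agarose. Both of her safeguards could look satisfactory while the main cultures fail: the pellets test a different format, and chondrocytes appear able to survive in these gels.

She should make SPE-IV 5% of the chondrogenic medium, using 5 mL per final 100 mL and keeping the other supplements at their usual concentrations. It belongs in the first medium the gels receive and in every replacement, daily for three days and every two to four days thereafter. Viability is then good at day 10, and differentiation still occurs.

Because survival over the remaining days is not assured, she should also keep some MSC gels intact for live/dead staining at the endpoint. For differentiation, she should look for procollagen IIB inside the cells, since these gels show no extracellular type II collagen at day 21.

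I would approve the plan with 5% SPE-IV written into the gel protocol.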